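This method is for comparing the fraction of Nav1.6-positive axon initial segments (AISs) in Purkinje cells between mouse genotypes. A mutant deficit seen in paraformaldehyde-fixed tissue can be absent under another protocol, so counts from one stain can overstate channel loss. In glyoxal-fixed cerebellum around postnatal day 17, a suitable antibody labels nearly all Purkinje AISs in both wild-type and Scn1b null mice.

Such a deficit could be an artifact of epitope masking or a weak antibody. Alternatively, mutant AISs may hold less Nav1.6, scoring negative with a weak stain but positive with a sensitive one. Equal fractions do not establish equal amounts. Nor do they establish normal function: Scn1b null Purkinje cells have reduced transient and resurgent sodium currents despite a normal positive fraction.

Before accepting a deficit, stain paraformaldehyde- and glyoxal-fixed tissue from at least three mice per genotype with both the original and another Nav1.6 antibody, keeping the AIS landmark constant. Score positive fraction and unsaturated AIS intensity blind, per animal. If the fractions equalize but mutant AISs stay dimmer, report reduced signal rather than loss.

The first thing to try for better detection is glyoxal with the alternative antibody. One way is to perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix in it overnight. Cryoprotect overnight in 10% sucrose, then overnight in 30%, freeze, and cut 20 µm sections. Rehydrate in 0.05 M phosphate buffer and block for at least two hours in 10% normal goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer. Apply primaries overnight at room temperature and secondaries for two hours, with three ten-minute washes after each.

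Ankyrin-G signal can crowd the granule layer. Another way to locate Purkinje AISs is to co-stain for Kv1.2, which marks the basket cell pinceau around them by day 17. Confirm that both genotypes have pinceaux, then score each enclosed AIS for Nav1.6. Use ankyrin-G for other neurons, before the pinceau forms, or to measure AIS length.

For other ages, mutants or channels, measure intensity as a precaution and compare fixatives before switching, since glyoxal does not guarantee good staining. Paraformaldehyde remains reasonable where it labels nearly all control AISs and agrees with glyoxal. By default, treat a reduced positive fraction as unconfirmed until it persists under a second protocol that labels nearly all control AISs, and record sodium current before drawing conclusions about function.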